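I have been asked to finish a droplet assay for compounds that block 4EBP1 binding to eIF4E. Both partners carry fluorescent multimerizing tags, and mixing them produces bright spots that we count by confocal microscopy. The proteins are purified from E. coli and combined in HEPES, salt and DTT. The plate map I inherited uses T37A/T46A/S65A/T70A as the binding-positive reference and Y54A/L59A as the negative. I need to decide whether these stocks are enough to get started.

What matters most is confirming that the two references separate cleanly at matched protein concentrations. I will titrate each against eIF4E and choose conditions where 4A forms droplets while Y54A/L59A stays diffuse.

Do I need a different positive? In living cells I probably would, because a multivalent 4A reporter can still gain puncta when mTORC1 is inhibited. The likely reason is phosphorylation at other sites, and changing all the serines and threonines to alanine gives constitutive puncta there. Labs have had mixed results, so any move into cells would call for my own check with and without Torin1.

These proteins, however, come from bacteria and sit in a defined buffer. With no mTORC1 and no ATP, there is no regulated phosphorylation for a compound to relieve. The 4A stock is a sound reference.

I will keep the plate map, match DMSO across wells and image after a fixed incubation. Compounds that reduce droplets will get a dose series and an independent binding assay, in case they act on the tags.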